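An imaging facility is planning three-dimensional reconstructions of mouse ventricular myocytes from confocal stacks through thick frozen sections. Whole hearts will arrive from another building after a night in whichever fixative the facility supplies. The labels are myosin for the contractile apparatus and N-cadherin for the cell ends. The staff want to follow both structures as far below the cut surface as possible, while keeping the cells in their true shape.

First, supply 3% glyoxal in PBS without acetic acid or ethanol. This choice follows from how a stack acquires its signal.

A voxel shows a structure only if antibody has reached it and found an accessible epitope. Long paraformaldehyde (PFA) fixation restricts labeling, and more laser power cannot replace antibody that never bound. Glyoxal probably helps by crosslinking more lightly. However, the acid included for brain and cultured cells can cancel that benefit in heart, lowering N-cadherin contrast severalfold even at 0.8%. A reconstruction also inherits any distortion, and 9% glyoxal with 8% acid shrinks fibers and abolishes sarcomere staining. The plain solution is therefore the starting point.

1. Calculate stock volume as final volume × 3 ÷ stock percentage. For 80 mL, combine 6 mL of 40% glyoxal with 74 mL of PBS. Record the pH, and store it in darkness at 4°C for up to a month.
2. Perfuse PBS and then fixative through the left ventricle, and immerse the heart overnight at 4°C.
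3. Wash, leave overnight in 15% sucrose and again in 30%, then freeze and section.
4. Permeabilize for one hour in PBS containing 0.5% Triton X-100 and 0.2% Tween-20, then block and stain.
5. Prepare controls with 4% PFA, both brief and overnight, since the overnight control alone would flatter glyoxal.
6. Estimate signal-to-noise by dividing peaks by valleys along intensity profiles. Inspect eosin sections for gaps, and distrust myosin that traces the plasma membrane.
7. Plot intensity against depth, and reconstruct only the well-labeled range. Expect a modest gain over PFA, with myosin still fading by half within roughly five micrometers.

The supporting evidence is sparse and does not separate low pH from acetate itself. For any new target, try acid and ethanol individually against the plain solution.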